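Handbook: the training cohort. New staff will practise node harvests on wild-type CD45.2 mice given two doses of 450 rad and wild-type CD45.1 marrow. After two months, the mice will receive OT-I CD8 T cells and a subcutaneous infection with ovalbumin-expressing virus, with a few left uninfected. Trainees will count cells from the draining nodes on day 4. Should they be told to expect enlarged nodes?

1. Read the host genotype, because it sets the expectation. Irradiated hosts lacking inducible nitric oxide synthase (iNOS) fail to trap lymphocytes in draining nodes despite wild-type marrow. Their day 4 specific counts are low, although intact knockouts have high ones. These training hosts and their donors are all wild type, and such chimeras do trap lymphocytes.

2. Pool the same nodes from every mouse, so that counts are comparable.

3. Count total and OT-I cells as usual, since the rise over uninfected mice shows the response. Tell trainees to expect swollen nodes.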